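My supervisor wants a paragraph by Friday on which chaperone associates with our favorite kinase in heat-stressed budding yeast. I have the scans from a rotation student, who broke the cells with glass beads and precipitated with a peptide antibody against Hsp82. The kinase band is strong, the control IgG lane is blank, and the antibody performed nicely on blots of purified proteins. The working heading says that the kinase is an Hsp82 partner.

Before keeping that heading, I need to exclude capture of the nearly identical Hsc82. Selectivity after SDS treatment does not guarantee selectivity in lysate, and blank IgG only addresses stickiness.

I will obtain a selective Hsc82 detection reagent and examine input, IgG and precipitate. Most importantly, I will process an HSP82 deletion strain alongside wild type. If its beads lose Hsc82 and kinase while its input retains them, recovery needs Hsp82. If its beads retain both above background, the antibody cross-reacts. Hsp82 might still associate, but Friday's paragraph must leave the isoform open.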